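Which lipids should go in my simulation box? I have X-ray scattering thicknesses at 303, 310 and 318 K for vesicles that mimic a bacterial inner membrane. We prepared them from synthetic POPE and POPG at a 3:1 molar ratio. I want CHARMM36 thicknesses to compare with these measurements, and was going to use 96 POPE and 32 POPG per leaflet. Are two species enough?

Your vesicles were made from two synthetic lipids, so those two are the full composition. Go ahead with 96 POPE and 32 POPG per leaflet, match your salt and temperatures, and calculate thickness as your scattering analysis defines it.

Excess order can arise when a natural extract is trimmed to its commonest species, losing chain variety and often gaining saturation. Your model does neither, so changing tails would only introduce a mismatch. Should you later simplify an extract, more central double bonds may compensate, but reports are mixed, so check against a full-composition run.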